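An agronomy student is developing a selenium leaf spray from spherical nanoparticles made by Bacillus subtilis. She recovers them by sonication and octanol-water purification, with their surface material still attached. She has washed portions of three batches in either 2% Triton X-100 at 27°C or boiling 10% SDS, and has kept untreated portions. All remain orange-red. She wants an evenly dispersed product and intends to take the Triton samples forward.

She should measure aggregation and surface composition separately before selecting either wash.

Question 1. Why might her intended choice disappoint?

Answer. Triton leaves more of the lipid-rich cap in place than boiling SDS does, but it can produce more clusters. Which molecules are lost probably matters more than the total, although the mechanism is unproven.

Question 2. Could she simply switch to SDS?

Answer. No, because SDS sometimes leaves diameter essentially unchanged and sometimes increases it step by step as cap comes off. This unexplained conflict occurs even with a single strain. Most protein can also disappear without a shift in size.

Question 3. What would justify a decision?

Answer. She needs evidence from her own batches, since the pattern is not consistent across laboratories. In triplicate, she should assay lipid, protein and carbohydrate on pelleted particles, normalize to dry mass, and calculate each loss as 1 − treated/untreated. She should then compare diameter, polydispersity and zeta potential in water with the untreated values, and search several electron microscopy fields for clusters.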